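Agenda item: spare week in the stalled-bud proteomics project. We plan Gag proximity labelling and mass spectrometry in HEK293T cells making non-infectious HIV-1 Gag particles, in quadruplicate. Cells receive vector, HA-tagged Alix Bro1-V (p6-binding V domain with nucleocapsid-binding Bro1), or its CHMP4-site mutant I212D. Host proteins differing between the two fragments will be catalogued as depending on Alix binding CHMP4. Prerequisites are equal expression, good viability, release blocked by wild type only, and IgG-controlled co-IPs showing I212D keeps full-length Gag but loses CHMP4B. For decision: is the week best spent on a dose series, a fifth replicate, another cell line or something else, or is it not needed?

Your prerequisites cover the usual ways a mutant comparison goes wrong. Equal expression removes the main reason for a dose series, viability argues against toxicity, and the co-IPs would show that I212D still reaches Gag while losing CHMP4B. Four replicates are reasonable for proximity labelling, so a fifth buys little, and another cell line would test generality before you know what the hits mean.

What they mean depends on whether reaching Gag is the same as binding it normally. Your fragment has two ways to attach, and either might be enough for a pull-down. If I212D, which lies in Bro1, also damaged that domain's nucleocapsid contact, V could still hold p6 and the control would look fine. You would then be assigning the effects of two lost interactions to one.

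That is as far as logic goes, since a mutation can perfectly well spare a second site on its domain. On the experimental evidence, limited to qualitative pull-downs, this one can abolish detectable binding of Bro1-V to Gag without p6. It can spare Gag binding in isolated Bro1, which makes it important to test the exact fragment you will use.

I would use the week for co-IPs of wild-type and I212D Bro1-V with Gag lacking p6, keeping full-length Gag as the positive control. Comparable binding would support your planned annotation. If the mutant alone loses binding, catalogue the hits as dependent on residue 212, and state that the comparison cannot separate CHMP4 binding from nucleocapsid binding.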